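Can a measuring tool move the thing it measures? I've been reading about stem-cell-derived heart cells, which are paced electrically to standardise their rate. Pacing can conceal genetic differences in beat duration, probably because each stimulus arrives before their starting voltages diverge.

Then there are the sensitive calcium indicators used to watch neurons in the mouse dentate gyrus. Strong expression makes those cells more excitable and can bring on seizures. Both tools act on living cells, controls included.

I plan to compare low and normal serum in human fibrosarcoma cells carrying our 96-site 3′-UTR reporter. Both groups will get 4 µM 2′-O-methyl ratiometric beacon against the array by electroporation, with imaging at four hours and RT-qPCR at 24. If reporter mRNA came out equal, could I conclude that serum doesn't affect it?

Only for cells full of beacon. Like the indicator, it acts on its target in a dose-dependent way, probably by stabilising the transcript, so my normal-serum baseline would be inflated. It might also hide a real difference, as pacing can, though that is only my suspicion.

At 1.6–4.8 µM these beacons raise mRNA and protein in this line, and they detect no better than at 0.4 µM. I'll find the lowest dose giving plateau agreement with single-molecule FISH, starting around 0.4–0.8 µM. That only validates counting, so I'll also compare mRNA and protein with probe-free electroporated cells, in both serum conditions, at four and 24 hours.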